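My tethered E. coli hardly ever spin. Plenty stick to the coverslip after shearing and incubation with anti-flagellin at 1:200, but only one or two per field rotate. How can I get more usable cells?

Most likely your cells are attached at too many points, either by several flagella or by the body. Try antibody at 1:500, 1:1,000 and 1:2,000 alongside your current dilution, since you want just one tether per cell. Even good preparations have only a minority spinning.

Check swimming before and after shearing, which quickly separates the other two likely causes. If few swim beforehand, grow in tryptone broth at 30 °C to an OD600 of about 0.5, starting from the edge of a soft agar swim colony. If many still swim afterwards, the filaments are too long, so give them 50 to 75 passes through a 26-gauge needle. Wash twice afterwards, because loose fragments compete for antibody.

Use 10 mM potassium phosphate, 0.1 mM EDTA and 10 mM lactate at pH 7, with the lactate keeping the motors energised. Let cells settle for 15 to 30 minutes in a tape tunnel slide, then flush gently. If rotation fades but returns with fresh buffer, they are probably short of oxygen, so load fewer.

If bodies still stick flat, coat the glass with antibody first and block with 0.1% BSA before adding cells. The best fallback is a strain carrying the sticky fliC allele, which tethers directly to glass without antibody.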